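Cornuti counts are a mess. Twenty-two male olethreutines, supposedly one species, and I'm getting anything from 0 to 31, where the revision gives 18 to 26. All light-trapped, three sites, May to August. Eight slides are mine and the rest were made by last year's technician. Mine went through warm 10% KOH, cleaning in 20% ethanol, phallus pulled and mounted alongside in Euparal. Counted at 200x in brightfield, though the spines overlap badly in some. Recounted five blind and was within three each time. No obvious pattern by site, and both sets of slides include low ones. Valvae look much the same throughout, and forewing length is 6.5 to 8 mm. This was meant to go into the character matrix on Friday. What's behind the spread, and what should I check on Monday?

The likeliest cause is that your males have shed their cornuti. Many olethreutines have deciduous ones that are left in the female at mating, so a light-trapped series can run from a full set to none. Your recount error of three is far too small to explain that spread.

On Monday, check these in order:

- Count the sockets, which remain on the vesica after shedding. Start with the zeros at 400x, using phase contrast or DIC if available. If attached spines plus empty sockets come to roughly 18 to 26, you have your answer.
- Look for a torn or missing vesica on slides with neither spines nor sockets, and treat damaged ones as missing data.
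- Recount those above 26 from a focus series, marking bases rather than overlapping tips. A true 31 may simply extend the published range.
- If intact males still have very few sockets, or totals form two groups, compare collection dates and barcode a few legs from each group to test for a second species.

Loose cornuti in the bursae of any associated females would also support shedding.

For Friday, score deciduous cornuti as present wherever you find spines or their sockets, and use socket totals only if you can get comparable counts for the other taxa. Otherwise, leave the count out. Code an unreadable zero as unknown.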